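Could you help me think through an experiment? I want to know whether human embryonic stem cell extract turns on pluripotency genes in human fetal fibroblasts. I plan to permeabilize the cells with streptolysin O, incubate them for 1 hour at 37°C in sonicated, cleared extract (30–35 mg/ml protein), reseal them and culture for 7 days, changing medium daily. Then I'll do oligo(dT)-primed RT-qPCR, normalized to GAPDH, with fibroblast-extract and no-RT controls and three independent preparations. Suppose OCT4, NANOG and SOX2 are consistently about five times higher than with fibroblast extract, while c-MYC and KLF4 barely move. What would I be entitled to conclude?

The first issue is where the measured RNA comes from. Stem cell extract contains polyadenylated OCT4, NANOG and SOX2 transcripts, which could enter permeabilized cells and would pass both the no-RT and fibroblast-extract controls. Because fibroblast baselines are very low, even a small residue could matter, and a measurement in the first day would be hard to interpret. Here, however, 168 hours have passed. These transcripts normally have half-lives of hours, and even a generous rough value of eight hours gives 21 halvings, or about a millionfold loss, before dilution by cell division. Daily medium changes remove external material, and serum nucleases degrade it. Carryover would require unusually protected RNA, so it is an unlikely explanation at day 7. Surviving donor cells are likewise implausible after sonication and clearing.

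The second issue is what a fivefold change means near the detection limit. OCT4 and NANOG have transcribed pseudogenes, so the primers must distinguish them, and the signals must fall within the quantifiable range. A concordant rise in SOX2 makes pseudogenes an unlikely explanation for the whole pattern. A shift in GAPDH is also unlikely to explain it, since that would raise c-MYC and KLF4 equally. Their flat response is unsurprising because fibroblasts already express both.

The supported conclusion is that stem cell extract, compared with fibroblast extract, produces a reproducible, modest increase in OCT4, NANOG and SOX2 transcripts at one week, most likely from the fibroblasts' own genes. Five times a very low baseline is probably still far below stem cell levels, and a bulk measurement cannot distinguish a weak general response from a stronger response in a few cells. The result does not establish protein expression, stable reprogramming or pluripotency. A stem cell RNA reference and immunostaining would show its scale, while nascent-transcript or donor-distinguishing allele assays would directly confirm its origin.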